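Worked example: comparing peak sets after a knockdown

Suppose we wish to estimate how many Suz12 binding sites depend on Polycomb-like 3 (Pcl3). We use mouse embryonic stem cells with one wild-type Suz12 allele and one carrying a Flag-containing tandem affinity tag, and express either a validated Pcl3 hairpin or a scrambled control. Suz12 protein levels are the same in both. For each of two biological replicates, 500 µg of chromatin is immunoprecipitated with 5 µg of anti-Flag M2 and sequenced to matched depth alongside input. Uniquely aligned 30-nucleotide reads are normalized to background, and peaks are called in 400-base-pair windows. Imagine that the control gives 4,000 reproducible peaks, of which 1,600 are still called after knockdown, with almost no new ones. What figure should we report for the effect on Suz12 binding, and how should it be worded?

We should report about 60%, worded as follows: "After Pcl3 knockdown, 2,400 of the 4,000 reproducible Flag-Suz12 peaks (60%) were no longer called, and almost no new peaks appeared."

The figure is the fraction of control peaks lost, (4,000 − 1,600)/4,000. Matched depth and replication make the two sets comparable, and unchanged Suz12 protein means that the loss is not simply a shortage of Suz12. The near absence of new peaks indicates reduced binding, with little movement to other sites.

Might anti-Flag give a different map from an antibody against Suz12 itself? It could differ at the margins, but the same tagged allele and antibody are used in both conditions. Sites that the tag always misses never enter the comparison, and nonspecific Flag peaks should persist in both, slightly lowering the percentage lost. To create this result, the tag would have to become hidden, or tagged Suz12 selectively fail to bind, only when Pcl3 is depleted. Nothing here suggests that, so the estimate stands.

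We say "no longer called" because peak calling applies a threshold. A lost peak may retain some Suz12, and a surviving peak may have weakened, so 60% describes the number of sites and does not measure the amount of protein bound. Thus about three-fifths of the detected Suz12 sites need normal Pcl3 levels to maintain detectable binding.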